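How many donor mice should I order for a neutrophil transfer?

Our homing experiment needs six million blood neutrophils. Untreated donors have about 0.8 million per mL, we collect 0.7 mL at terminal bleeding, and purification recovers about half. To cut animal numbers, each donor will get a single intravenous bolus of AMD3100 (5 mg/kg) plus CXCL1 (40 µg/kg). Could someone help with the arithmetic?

Best answer: The usual calculation divides the cells needed by the yield per donor, but it assumes that your donors survive until collection. That combined bolus can be rapidly fatal, including in normal mice, although each dose is tolerated alone.

Inject AMD3100 first and intravenous CXCL1 20 minutes afterward. Two syringes used back to back are no substitute for the wait.

With that gap, the effects roughly add, giving 10 to 14 times baseline and no more than about twice what one agent gives. Yield is baseline concentration × fold rise × blood volume × recovery. At the low end, that is 0.8 million × 10 × 0.7 × 0.5, or 2.8 million cells, so provisionally budget three donors.

The lethality is sparsely documented, and experience differs between laboratories. Before fixing your order, pilot the spaced injections in a few mice, counting before dosing and at one, two and three hours after CXCL1. Agree on humane endpoints, observe continuously after the second injection, and reconsider dose, route and interval if distress appears.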